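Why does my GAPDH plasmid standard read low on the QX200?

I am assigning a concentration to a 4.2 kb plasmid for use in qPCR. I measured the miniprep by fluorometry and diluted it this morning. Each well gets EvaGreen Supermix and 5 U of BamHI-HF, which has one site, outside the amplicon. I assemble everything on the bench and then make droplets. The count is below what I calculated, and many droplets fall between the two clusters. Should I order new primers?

Give the reactions 15 minutes at 37 °C before making droplets, and confirm on a gel that the plasmid is linear. Although BamHI-HF is a recommended enzyme, it may barely cut in that supermix at room temperature. Plasmid that stays supercoiled can amplify poorly, giving intermediate droplets and low counts even with good primers.

For the gel, put about 140 ng of plasmid and 5.5 U of enzyme in 22 µL of 1× supermix. Incubate one such tube on the bench and another at 37 °C, both for 15 minutes. Load them beside untreated plasmid and plasmid digested in the enzyme's own buffer. Use the condition in which the fast supercoiled band gives way to the 4.2 kb band seen in the buffer digest. Check that warmed blanks gain no positives.

ScaI-HF does cut at room temperature, if your map allows it, although some circles may remain. These enzyme differences rest on one lab's experience, so let your gel decide.

Keep making fresh dilutions, too. Dilute plasmid can lose most of its measurable copies over weeks in the freezer, and cutting will not restore them.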